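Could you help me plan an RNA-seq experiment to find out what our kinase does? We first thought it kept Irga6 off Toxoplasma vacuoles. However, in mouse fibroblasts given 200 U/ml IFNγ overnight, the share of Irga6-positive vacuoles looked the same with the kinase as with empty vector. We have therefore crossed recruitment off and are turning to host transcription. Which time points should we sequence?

IFNγ sets how much Irga6 a cell makes, so 200 U/ml may overwhelm your kinase. A vacuole can also lose most of its coat and still count as positive. Recruitment therefore needs another look before you pay for sequencing.

Titrate IFNγ from 0.1 to 200 U/ml in control cells. Compare active kinase, inactive mutant and vector where loading is still rising, including the lowest dose with reliable signal, perhaps 0.3 U/ml. Choose vacuoles by phase contrast and measure their background-subtracted Irga6 intensity. Move on if that stays unchanged across the responsive range.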